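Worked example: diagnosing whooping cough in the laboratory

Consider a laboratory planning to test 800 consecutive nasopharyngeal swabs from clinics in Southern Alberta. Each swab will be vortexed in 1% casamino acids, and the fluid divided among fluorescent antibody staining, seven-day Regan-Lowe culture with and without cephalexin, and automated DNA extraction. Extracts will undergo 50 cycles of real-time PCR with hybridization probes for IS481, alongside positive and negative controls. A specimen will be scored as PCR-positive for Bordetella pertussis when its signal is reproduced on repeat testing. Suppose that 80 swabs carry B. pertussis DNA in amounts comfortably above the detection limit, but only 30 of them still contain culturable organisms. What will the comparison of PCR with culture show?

Let's start with what each method needs. Culture needs living bacteria, while PCR needs only DNA, and IS481 comes in a couple of hundred copies per genome. We therefore expect PCR to find all 80 swabs and culture at most 30.

Now imagine that our count proves wrong despite clean controls and reproducible signals. Working backwards, the last step is calling an IS481 signal B. pertussis. B. holmesii and some B. bronchiseptica strains also carry that element, and neither the controls nor a repeat would reveal them. How much could that matter? To rival our 50 extra detections, they would have to occur in about 6% of all swabs. They are usually uncommon in routine pertussis testing, so a few at most is the likelier outcome. A second target, such as the pertussis toxin promoter, would settle the species where needed.

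One step further back, DNA could enter a swab at the clinic or before the fluid is divided. It would reproduce on retesting while our reagent blanks stayed clean. With 50 cycles we might pick up some late signals this way, but matching the real gain would take dozens, and nothing here suggests contamination on that scale. Nor would it account for the 80 swabs that we know carry ample target.

So we should see about 80 of 800 positive by PCR, or 10%, against about 30 by culture, or 3.75%. Roughly 30 will be positive by both, 50 by PCR alone, essentially none by culture alone, and 720 by neither. PCR detects about 2.7 times as many, and culture finds at best 38% of the DNA-positive swabs. If we took culture as the reference, PCR would appear about 100% sensitive and 94% specific, but those 50 apparent false positives would be real detections of B. pertussis DNA from organisms that can no longer be grown.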